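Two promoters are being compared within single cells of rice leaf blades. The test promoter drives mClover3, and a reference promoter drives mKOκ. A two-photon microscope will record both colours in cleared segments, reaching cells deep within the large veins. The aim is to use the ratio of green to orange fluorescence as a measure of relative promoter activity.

After background subtraction, each signal is proportional to the protein originally present times the fraction surviving preparation. Therefore, with optics unchanged, measured ratio = original ratio × green survival / orange survival.

These fractions need not cancel. In ClearSee, mKOκ persists after 1.5 hours of fixation, whereas mClover3 can fade, mimicking a weak promoter. The more demanding protein must therefore set the preparation. Scrape the adaxial face, then fix for three hours in 4% formaldehyde with 0.1% Silwet L-77 under repeatedly cycled vacuum. Substituting mNeonGreen fails even with overnight fixation. Survival remains unquantified, so check shallow cells' ratios against live tissue.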